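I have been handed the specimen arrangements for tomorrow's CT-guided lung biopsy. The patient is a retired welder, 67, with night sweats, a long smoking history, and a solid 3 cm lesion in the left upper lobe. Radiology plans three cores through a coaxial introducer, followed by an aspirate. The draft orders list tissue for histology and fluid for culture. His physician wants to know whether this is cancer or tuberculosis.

Each core samples one narrow track, so I could get excellent tissue from the inflammation beside a tumor. Suction collects a different sample of cells. It finds fewer cancers overall, but adding it may halve the misses.

I will ask for aspiration straight through the introducer after coring, just before withdrawal, which needs no second needle. Microbiology gets sterile portions, and the rest goes into formalin for a cell block, however good the cores look. Malignancy in either counts. The evidence is limited, so I will log cancers found only in the block.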